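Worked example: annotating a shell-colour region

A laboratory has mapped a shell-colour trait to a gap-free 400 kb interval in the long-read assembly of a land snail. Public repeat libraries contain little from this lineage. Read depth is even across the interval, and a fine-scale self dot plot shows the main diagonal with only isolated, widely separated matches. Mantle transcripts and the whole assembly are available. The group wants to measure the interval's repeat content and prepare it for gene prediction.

The standard RepeatModeler and RepeatMasker procedure suits this task. It can fall badly short when a sequence contains long satellite arrays, which may escape both library discovery and the built-in search for short units. Such arrays appear in a self dot plot as dense squares or stacks of parallel diagonals. This interval shows only isolated matches, and its even depth gives no sign of a collapsed array, so a separate tandem search is unnecessary.

1. Build a database from the whole assembly with `BuildDatabase`, and run RepeatModeler with `-LTRStruct`. The whole genome is needed because an element present once in the interval may be recognizable only from its copies elsewhere.

2. Add any curated Dfam families for the clade to the resulting library.

3. Extract the interval and run `RepeatMasker -lib library.fa -xsmall -gff interval.fa`. This marks interspersed elements, simple repeats and low-complexity sequence in lowercase.

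4. Divide the number of masked bases by the interval's length. If you work from coordinates, convert them to zero-based BED and merge overlaps first, so that each base counts once.

5. Tabulate the classes, leaving unclassified families as unknown. Name the library and software, because class assignments vary between pipelines. If a conclusion depends on one class, compare against an independently built library and give a range.

6. Align the mantle transcripts and confirm that supported coding exons are largely unmasked. Where an ordinary gene is heavily masked, check whether a host gene family entered the library. Remove any such entry and repeat the masking.

7. Supply the softmasked sequence and transcript alignments to the gene predictor.

Report the percentage as the repeat content of this 400 kb interval, together with its coordinates. It is not an estimate for the whole genome.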